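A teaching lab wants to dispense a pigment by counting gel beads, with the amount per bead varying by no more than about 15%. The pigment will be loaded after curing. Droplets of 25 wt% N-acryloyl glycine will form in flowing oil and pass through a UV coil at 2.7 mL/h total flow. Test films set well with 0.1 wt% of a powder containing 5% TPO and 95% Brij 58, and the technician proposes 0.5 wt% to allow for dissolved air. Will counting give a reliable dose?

Dose follows volume, which scales as diameter cubed. A dose coefficient of variation (CV) of 15% therefore requires a diameter CV near 5%.

Such uniformity requires steady dripping, in which interfacial tension γ dominates pinch-off. The capillary number, μU/γ, compares the drag of oil with viscosity μ and speed U against that tension. This powder is mostly surfactant, so adding it lowers γ and favors jetting. Even the film loading can scatter diameters by tens of percent, making counting useless.

It follows that the technician should use the lowest loading that gels, starting at 0.001 wt%. Disperse 10 mg of powder in 10 g of water, then use 10 mg of stock per gram of aqueous phase. Although comparing initiator with dissolved oxygen predicts failure, 25 wt% monomer near pH 3 can cure at this loading in about 20 minutes. At 2.7 mL/h, that takes 0.9 mL of illuminated tubing.

These settings rest on limited evidence, so check conversion by FTIR and extend exposure first if it is low. Size about 100 beads in oil, and accept counting only if their cubed diameters meet the 15% limit.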